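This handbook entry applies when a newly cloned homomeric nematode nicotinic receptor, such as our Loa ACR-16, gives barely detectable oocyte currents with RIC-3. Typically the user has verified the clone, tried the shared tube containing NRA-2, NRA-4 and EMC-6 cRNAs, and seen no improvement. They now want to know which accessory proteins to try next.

The shared tube delivers three candidates at once, so its failure excludes none of them.

1. Add NRA-2, NRA-4 and EMC-6 separately to receptor plus RIC-3, because individually useful helpers can cancel the current when combined.
2. Compare these groups with the baseline on the same day, through at least day three, because weak currents develop slowly.
3. Retest the strongest group in another batch, because small responses are noisy.
4. Adopt a combination only if it surpasses the best single addition, because even supposed partners can interfere.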